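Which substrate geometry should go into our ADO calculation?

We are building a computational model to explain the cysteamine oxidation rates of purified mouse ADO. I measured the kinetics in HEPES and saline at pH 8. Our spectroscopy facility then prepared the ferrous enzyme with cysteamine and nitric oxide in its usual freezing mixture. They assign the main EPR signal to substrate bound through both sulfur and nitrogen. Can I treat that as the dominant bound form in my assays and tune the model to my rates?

First ask what is in the freezing mixture. If it is rich in glycerol, your spectra and rates may describe different populations. Glycerol appears to move cysteamine from sulfur-only coordination toward the productive bidentate form, and at 55% it increases catalytic efficiency around sevenfold. You could end up fitting the activated geometry to unactivated kinetics.

Collect paired data at 0, 40 and 55% glycerol by volume, counting what the enzyme stock contributes. At each level, record the nitric oxide complex spectrum. Separately, measure hypotaurine formation across a cysteamine series in gently aerated buffer at 25 °C, with blanks and solvent-matched standards. Fit v = kcat[E][S]/(KM + [S]) using the ferrous enzyme concentration, and give the model only spectra and rates from the same solvent.

Swapping in sucrose or PEG-200 introduces an inhibitor. Ferric ADO is also an unsuitable control, because its cysteamine complex does not register the change.

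The binding explanation rests mainly on nitric oxide standing in for oxygen, so treat it as provisional and calculate both geometries.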